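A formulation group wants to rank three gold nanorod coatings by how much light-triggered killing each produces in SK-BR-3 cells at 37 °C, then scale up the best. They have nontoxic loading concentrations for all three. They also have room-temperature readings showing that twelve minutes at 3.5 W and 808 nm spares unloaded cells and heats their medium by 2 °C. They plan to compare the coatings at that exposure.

Start from what produces each reading. If the effects are approximately independent, survival is S = L × P, where L is survival under light alone and P is survival of particle heating. The ranking needs P. As L approaches zero, every coating gives S near zero, and dividing by L only amplifies noise.

Can calculation guarantee L ≈ 1? Below 43 °C, thermal dose in equivalent minutes at 43 °C is t × 0.25^(43 − T). Twelve minutes at 39 °C gives a trivial 0.05 minutes. However, T belongs to the cells, which may be hotter than the bulk medium, and each overlooked degree quadruples that dose.

L must therefore be measured. Expect 3.5 W to be harmful, because a 37 °C start can reduce tolerance about three- to fivefold, although this factor is not widely verified. Expose warmed, unloaded cells to 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. At 24 hours, obtain L by dividing each blank-corrected signal by the zero-power value. Rank the coatings at a power below the first drop, where L is reproducibly at least 0.9.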